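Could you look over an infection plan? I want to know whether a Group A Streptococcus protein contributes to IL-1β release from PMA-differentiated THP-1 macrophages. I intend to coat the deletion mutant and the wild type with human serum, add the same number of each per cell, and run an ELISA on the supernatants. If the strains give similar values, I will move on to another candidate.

Similar values could make you discard a protein that matters. In unprimed THP-1 macrophages, a streptolysin O mutant is known to be ingested more than wild type while inducing less IL-1β. Opsonization increases its ingestion further and nearly closes the cytokine gap. Your mutant may behave differently, so check.

Run both strains with and without serum coating, measuring intracellular load beside IL-1β. For load, kill external bacteria with antibiotics, wash, lyse and plate. Plate again when you collect supernatants, since survival may differ.

If loads differ, repeat all four conditions with cytochalasin D or vehicle, and confirm by plating that entry was blocked. Release that persists unchanged should not be credited to uptake, whereas a drop makes uptake a credible contributor. This test matters because release can be independent of ingestion, as it is for unopsonized Group A Streptococcus in LPS-primed mouse macrophages. Alternatively, adjust the inocula until intracellular loads match.

If you have unequal loads and neither control, report release at equal input and keep the protein on your candidate list.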